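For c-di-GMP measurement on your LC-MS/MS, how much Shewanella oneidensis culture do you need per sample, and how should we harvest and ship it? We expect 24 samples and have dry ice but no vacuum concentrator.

Plan on about 5 ml of culture at an OD600 of 0.5 to 1 per sample, shipped as frozen pellets on dry ice. That is usually enough for LC-MS/MS and needs no vacuum concentrator at your end. Before harvesting, confirm the amount and that extraction is included with whoever will run the samples.

Record the OD and exact volume, spin for about five minutes at 4,000 × g and 4°C, remove all the medium and freeze immediately in liquid nitrogen or a dry ice and ethanol bath. Work in small batches with identical timing, because c-di-GMP turns over quickly and Shewanella responds to oxygen depletion while tubes stand. Save a separate 1 ml pellet for protein normalization, and keep a duplicate set at −80°C.

If extracts are required, resuspend each pellet in 300 µl of ice-cold acetonitrile, methanol and water (2:2:1), leave on ice for 15 minutes, spin and collect the supernatant. Repeat twice with 200 µl and pool in screw-cap tubes for drying on arrival. Agree on the internal standard first, as it is best added during extraction.

Ship overnight early in the week with about 5 kg of dry ice in a vented insulated box, using solvent-proof labels and enclosing a sample list. If possible, send two pilot samples before the 24, including your lowest expected producer.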